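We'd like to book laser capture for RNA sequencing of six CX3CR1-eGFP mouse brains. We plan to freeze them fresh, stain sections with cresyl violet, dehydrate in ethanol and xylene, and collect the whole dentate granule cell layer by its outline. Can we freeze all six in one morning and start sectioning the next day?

A soluble reporter going through solvents makes us pause, because people often abandon signals that could have survived. Labelled DNA, for instance, unexpectedly stays with mildly fixed p53 protein in detergent gels. Bright eGFP cells likewise remain identifiable without fixative if the brain is perfused with sucrose and soaked in it overnight, which would add a day to your schedule.

That matters when fluorescence decides what gets captured. You are following a stained anatomical boundary, so you will collect the same tissue however much eGFP remains.

Your timetable is therefore fine. Freeze each brain promptly, store it at −80 °C, and section the following day. Keep the slides frozen until your session, then stain under RNase-free conditions, dehydrate and capture, keeping each mouse as a separate replicate.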